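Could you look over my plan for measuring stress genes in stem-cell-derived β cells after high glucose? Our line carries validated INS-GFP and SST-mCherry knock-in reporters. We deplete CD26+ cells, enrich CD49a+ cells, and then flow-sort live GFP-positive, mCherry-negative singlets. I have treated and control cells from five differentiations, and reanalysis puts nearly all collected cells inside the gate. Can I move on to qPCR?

Yes, you can. When purification ends at the CD49a beads, δ cells may remain among the β cells. Reports on that are mixed, so anyone stopping there should check with an insulin and somatostatin co-stain. Your final gate already excludes somatostatin-expressing cells, and reanalysis confirms the sort, so that extra stain is unnecessary.

Extract RNA and run your usual assay with reference genes that are stable in high glucose. Calculate ΔCt as target minus reference, compare treated with control within each differentiation, and treat the five differentiations as your paired replicates.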